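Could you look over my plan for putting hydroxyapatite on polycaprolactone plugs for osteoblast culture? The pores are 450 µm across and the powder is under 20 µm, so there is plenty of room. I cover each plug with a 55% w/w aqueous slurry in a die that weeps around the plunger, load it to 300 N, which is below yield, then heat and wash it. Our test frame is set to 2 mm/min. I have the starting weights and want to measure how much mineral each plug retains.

First raise the speed to about 150 mm/min, and keep it there in displacement control until you reach 300 N. At 2 mm/min you can reach that load yet get very little coating, however roomy the pores. The probable cause is that water weeps away and the slurry thickens before it enters.

That explanation is unproven, and the speed comes from PLA with calcium carbonate, so check it for your materials. Press spares at 5, 50, 100, 200 and 400 mm/min with identical force and heating, and adopt a speed at which mass gain has levelled off. If the load overshoots, set the stop trigger lower and keep the speed.

Heat each plug in its packed powder, slightly above your polymer's melting peak as measured by calorimetry. Cool it, sonicate it in water for 30 minutes and dry it. The mineral fraction is (final mass − starting mass)/final mass. Cut one open to confirm that the centre is coated, and if it is bare, revisit speed before altering load or slurry.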